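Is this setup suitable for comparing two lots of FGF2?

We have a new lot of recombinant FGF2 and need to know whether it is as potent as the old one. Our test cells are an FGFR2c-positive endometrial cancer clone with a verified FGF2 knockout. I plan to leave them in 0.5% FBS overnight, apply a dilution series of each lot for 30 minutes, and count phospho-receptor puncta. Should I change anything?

Your plan is fine, including the overnight starvation.

That step deserves suspicion when someone is asking whether cells activate FGFR2c with their own FGF2. Low serum can reduce production of the ligand, erasing basal signal even though recombinant FGF2 still works. Labs get differing results in different cell types, so anyone asking that question should check by measuring ligand and phosphorylation in both 10% and 0.5% serum.

Your clone has no FGF2 of its own to lose, and the activity you care about comes from the vial. Low serum simply helps by reducing background, and a full-serum arm is unnecessary.

Run both lots on the same plate, with matched cell density, dilutions and timing. Keep heparan sulfate at 5 µg/mL in every well. Include vehicle and an FGF2 well containing 300 nM infigratinib to confirm that the response depends on FGFR activity. Divide puncta by nuclei, fit the two dose-response curves, and compare their half-maximal concentrations and plateaus across independent repeats.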